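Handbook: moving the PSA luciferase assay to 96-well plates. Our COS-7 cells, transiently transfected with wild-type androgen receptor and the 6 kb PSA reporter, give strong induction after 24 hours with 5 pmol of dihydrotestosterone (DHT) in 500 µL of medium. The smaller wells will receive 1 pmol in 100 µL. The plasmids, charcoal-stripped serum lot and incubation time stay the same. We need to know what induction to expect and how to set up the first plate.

1. Compare the final concentrations. Both formats contain 10 nM DHT, so expect roughly the usual induction. Predictions go wrong when a strong result is extrapolated to a lower concentration on the strength of DHT's tight binding, because PSA can respond well at 10 nM and barely at 1 nM. Laboratories differ on that behavior, so titrate if you ever lower the concentration. Here it is unchanged, and no extra doses or second reporter are needed.

2. Scale cell number, DNA and transfection reagent to the growth area. This keeps confluence and receptor expression close to their established levels.

3. Prepare one batch of medium containing 10 nM DHT and dispense 100 µL per well, which avoids pipetting tiny volumes. Match the solvent in the vehicle medium so that only the hormone differs.

4. Read replicate wells at 24 hours and divide the mean treated signal by the mean vehicle signal. Fewer cells will give less light, but that largely cancels in the ratio while vehicle readings remain well above the blank.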